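If you studied axons, you'd expect a drug that steadies the actin skeleton to keep the attached spectrin there as well. Jasplakinolide does preserve spectrin's pattern in most regions of cultured sensory axons, but some stretches lose the protein, for reasons unknown. You need a separate stain to see that the axon continues.

Now take hair cells cultured from a mouse's ear. Give them a high dose of cisplatin and their marker, MYO7A, all but disappears, probably because protein synthesis stalls. Their actin bundles show that they're still there. Both times, the label has gone and its owner has stayed.

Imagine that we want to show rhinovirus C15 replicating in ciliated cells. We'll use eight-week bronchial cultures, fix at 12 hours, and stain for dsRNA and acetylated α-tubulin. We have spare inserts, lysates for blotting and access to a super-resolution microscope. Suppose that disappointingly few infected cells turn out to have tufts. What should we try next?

Ask whether our treatment could have altered the thing we recognise cells by. If so, the most affected cells will be the hardest to name. The virus is our drug, the tuft is our spectrin or MYO7A, and we risk deciding that the virus prefers some other cell.

In this infection, ciliated cells can lose apical tubulin by 12 hours while remaining FOXJ1-positive. The tubulin disperses, so sharper optics won't restore the tufts, and its total barely changes, so a normal blot won't clear them of suspicion. Nor should you switch to the receptor CDHR3, which also declines.

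Stain those spare inserts for FOXJ1 alongside dsRNA and tubulin. Let FOXJ1 decide identity, and treat cilia as something infection changes. Labs haven't all seen the same thing, so include mocks, and check that tuftless FOXJ1-positive cells really are more frequent among your infected cells.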